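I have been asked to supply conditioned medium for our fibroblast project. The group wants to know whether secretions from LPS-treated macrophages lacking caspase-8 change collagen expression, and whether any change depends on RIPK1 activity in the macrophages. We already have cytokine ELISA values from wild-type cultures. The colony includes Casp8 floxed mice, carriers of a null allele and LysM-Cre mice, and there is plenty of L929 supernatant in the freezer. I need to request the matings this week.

The fibroblast results will mean little unless the macrophages really lack caspase-8. Flox/null marrow in L929 medium is tempting, but it can leave me with undeleted cells. Early myeloid progenitors need caspase-8, so losing it after a single excision may kill them and let escapers fill the dish. Two floxed alleles may delay the loss until it is tolerated.

I will therefore request flox/flox LysM-Cre donors and Cre-negative flox/flox littermates, and grow their marrow in 100 ng/mL recombinant M-CSF. That should give cells without Ripk3 deletion or continuous necrostatin-1, either of which would mute the secretions we want to study.

I will replate on day 6 and add 10 ng/mL LPS on day 7, with 30 µM necrostatin-1 in parallel wells only. The fibroblasts will need carryover controls for both reagents.

Labs report mixed results, and neither the timing idea nor the dose requirement has been tested directly. Before handing over medium, I will check yield, LDH release, and deletion by PCR and immunoblot in a pilot batch.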